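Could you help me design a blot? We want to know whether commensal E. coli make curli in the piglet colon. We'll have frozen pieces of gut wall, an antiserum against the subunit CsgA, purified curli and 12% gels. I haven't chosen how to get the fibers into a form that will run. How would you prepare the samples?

Whatever you choose must work on fibers lodged within a mass of other material. Surroundings like that can restrict a chemical's entry, and the assay then undercounts its target. For example, a dye used to mark dead Halobacterium cells misses some, partly because of brine and probably also because their protein surface layer bars the way.

You'll need formic acid to dissociate curli, and gut debris might shelter the fibers from it. With Salmonella in mouse intestine, the single treatment used for cultures can leave curli stuck in the well, whereas three release monomer and dimer. Your system is untested, but I'd suspect the same risk of false negatives.

Boil 50 mg of powdered tissue in 500 µL of SDS sample buffer for ten minutes, spin, and wash the pellet twice with water. In a hood, disperse it in 500 µL of 90% formic acid. Freeze for an hour at −80°C and lyophilize for 24 hours on acid-compatible equipment. Do three such acid rounds, then load in sample buffer without boiling.

Initially, compare zero, one and three rounds on equal aliquots, keeping the wells on during transfer. Signal should move down into the bands. If it stays up top, add rounds before deciding anything.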